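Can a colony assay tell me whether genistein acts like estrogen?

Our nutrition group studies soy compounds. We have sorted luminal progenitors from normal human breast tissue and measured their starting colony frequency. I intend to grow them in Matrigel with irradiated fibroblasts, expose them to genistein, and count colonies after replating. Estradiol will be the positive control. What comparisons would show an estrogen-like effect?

First take the fibroblasts out of the exposure gels. They raise progenitor frequency unaided, which can shrink an approximate doubling by estradiol to a barely visible increase. A weaker estrogen could then look inactive.

Seed 50,000 progenitors per 96-well gel, a density that should sustain them alone. Use phenol red-free materials, with pituitary extract during the first week only. During week two, compare matched vehicle, genistein and 10 nM estradiol, each with and without 500 nM fulvestrant. Replate every arm identically on feeders and calculate colonies per epithelial cell plated. A gain that fulvestrant removes supports action through the estrogen receptor.

In spare hormone-deprived gels, assay PGR, GREB1, H19 and ESR1 after 24 hours of estradiol, and consider a seven-day exposure too. Although PGR induction is usual, unchanged PGR and TFF1 do not prove that the cells are unresponsive.

Reports vary even for estradiol, and these conditions are not established for genistein. Try your positive control with and without fibroblasts at equal epithelial density before trusting a negative result.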